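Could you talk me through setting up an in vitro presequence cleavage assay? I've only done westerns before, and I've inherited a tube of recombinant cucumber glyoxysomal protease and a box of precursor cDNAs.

You make labelled precursor, add protease and look for a small size shift on a gel. First sequence the clones and choose the thiolase and glyoxysomal citrate synthase PTS2 precursors, behind a T7 or SP6 promoter. Use malate dehydrogenase only as an activity control, because even unrelated proteases can cut it to mature size in vitro.

Express about 1 µg of plasmid in a 50 µl coupled reticulocyte reaction with sulfur-35 methionine for 90 minutes at 30 °C. This needs radiation training and an approved workspace. Otherwise, use unlabelled, C-terminally tagged precursor and a western, which may be your easiest start. An N-terminal tag would leave with the presequence.

Thaw the protease on ice, check for self-digestion on a gel and freeze single-use aliquots. As a starting point, mix 2 µl of translation with 0.1, 0.5 or 2 µg of enzyme in 20 µl of 50 mM HEPES pH 8, 100 mM NaCl and 1 mM DTT, without protease inhibitors. Add 2 mM calcium chloride to favour the processing dimer. Include no-enzyme and boiled-enzyme controls. Incubate at 30 °C, stopping samples in SDS buffer at zero, one and three hours.

Run a 10 to 12% gel, then blot it, or dry it and expose a phosphor screen. Specific processing should give an enzyme-dependent band roughly 3 to 4 kDa smaller with both thiolase and citrate synthase.

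If nothing happens, try overnight incubation, then fresh enzyme, since the inherited tube is the main suspect. If only malate dehydrogenase is cut, you probably have just general protease activity. Even fresh bacterial enzyme may behave this way despite added calcium and calmodulin, in which case try plant-derived enzyme. Smearing calls for less enzyme or a shorter incubation.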